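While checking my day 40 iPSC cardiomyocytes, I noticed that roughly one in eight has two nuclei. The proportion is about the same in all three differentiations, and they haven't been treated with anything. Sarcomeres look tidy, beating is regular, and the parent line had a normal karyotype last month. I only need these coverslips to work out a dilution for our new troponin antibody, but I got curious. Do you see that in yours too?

Yes, that's normal for iPSC cardiomyocytes, and one in eight at day 40 is well within the commonly reported range. As they mature, some copy their DNA and divide the nucleus without completing cell division. The same happens in the human heart, where roughly a quarter of adult cardiomyocytes are binucleated. The proportion varies between lines and often creeps up with time in culture.

With similar numbers across three differentiations, tidy sarcomeres and regular beating, there's nothing to investigate, and the coverslips are fine for your titration.

I'd try a twofold series around the supplier's recommendation, or 1:100 to 1:1,600 if there isn't one, plus a coverslip with no primary. Fix in 4% paraformaldehyde for 10 to 15 minutes, permeabilize with 0.1% Triton for 10 minutes, block for an hour and leave the primary on overnight at 4°C. Use one differentiation for the whole series, set the exposure on the brightest coverslip and keep it fixed.

Choose the most dilute condition that still gives crisp striations. Any noncardiomyocytes make a handy internal negative control. If the antibody is against cardiac troponin I, expect weaker or patchier staining than with troponin T, since cells this age still express mostly the slow skeletal isoform.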